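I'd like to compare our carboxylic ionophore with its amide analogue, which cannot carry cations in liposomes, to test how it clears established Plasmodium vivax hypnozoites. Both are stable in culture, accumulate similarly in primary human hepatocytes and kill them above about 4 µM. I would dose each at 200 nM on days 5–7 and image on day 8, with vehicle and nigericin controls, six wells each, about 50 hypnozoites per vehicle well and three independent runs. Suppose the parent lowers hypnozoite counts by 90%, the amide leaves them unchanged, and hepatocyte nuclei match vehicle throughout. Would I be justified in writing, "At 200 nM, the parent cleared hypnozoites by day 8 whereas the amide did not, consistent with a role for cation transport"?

The images will count small, stained parasites remaining on day 8. A lower count could mean that hypnozoites have gone, that their host monolayer has gone, or that they are no longer being scored.

General toxicity is my first candidate, but 200 nM is twentyfold below the toxic threshold and nuclei match vehicle. Total nuclei would not reveal selective death of the few infected cells. That would still remove hypnozoites, though, and the sentence does not say whether the drug acts on parasite or host.

Could they be present but unscored? An ionophore can disturb a pH-sensitive live dye, but these parasites are ordinarily identified by antibody staining after fixation, when ion gradients no longer matter. Existing antigen would have to disappear from nine in ten otherwise intact parasites, a much more demanding explanation than their loss. Growth out of the small size class would similarly require near-wholesale activation and would leave conspicuous larger forms in the same images. Stunted schizonts scored as hypnozoites would raise the count, working against the effect. Dosing from day 5 also comes too late to act by blocking invasion.

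Conversely, dead parasites can stay visible, so the amide might do damage that shows only later. But "cleared by day 8" makes no claim about their eventual fate or the viability of those remaining.

Counting noise cannot plausibly explain the contrast. Each run has about 300 vehicle hypnozoites against about 30 with the parent, repeated three times, and nigericin shows whether the assay responds.

Is the amide a fair comparison? It is stable and accumulates similarly, so degradation and poor uptake do not explain its inactivity. Similar toxicity above 4 µM suggests that high-dose killing is independent of transport, which does not undermine a difference at 200 nM. Replacing the carboxylate could also abolish binding to some target, so I could not claim that transport is proven to be the cause. Yet the transport hypothesis predicts exactly this pattern, and an active amide would have counted against it. "Consistent with a role" is the right strength.

I would run the comparison as designed and, with those results, use the sentence, reporting the 90% reduction alongside it.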